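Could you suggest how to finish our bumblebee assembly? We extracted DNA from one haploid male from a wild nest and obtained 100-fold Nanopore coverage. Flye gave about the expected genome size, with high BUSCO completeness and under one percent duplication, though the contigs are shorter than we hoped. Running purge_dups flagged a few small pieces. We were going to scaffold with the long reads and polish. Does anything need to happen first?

You can go ahead as planned. Discarding reads that match flagged haplotigs and repeatedly reassembling helps when two divergent haplotypes have duplicated loci and broken contigs beyond what one purge can fix. Your male is haploid, so there is no second haplotype to remove. The flagged pieces are probably repeats or assembly errors, and filtering their reads could cost you real sequence. Inspect them before deleting anything. Keep all your reads, scaffold, confirm that reads span the joins, and polish. Then rerun BUSCO to check that completeness has held.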